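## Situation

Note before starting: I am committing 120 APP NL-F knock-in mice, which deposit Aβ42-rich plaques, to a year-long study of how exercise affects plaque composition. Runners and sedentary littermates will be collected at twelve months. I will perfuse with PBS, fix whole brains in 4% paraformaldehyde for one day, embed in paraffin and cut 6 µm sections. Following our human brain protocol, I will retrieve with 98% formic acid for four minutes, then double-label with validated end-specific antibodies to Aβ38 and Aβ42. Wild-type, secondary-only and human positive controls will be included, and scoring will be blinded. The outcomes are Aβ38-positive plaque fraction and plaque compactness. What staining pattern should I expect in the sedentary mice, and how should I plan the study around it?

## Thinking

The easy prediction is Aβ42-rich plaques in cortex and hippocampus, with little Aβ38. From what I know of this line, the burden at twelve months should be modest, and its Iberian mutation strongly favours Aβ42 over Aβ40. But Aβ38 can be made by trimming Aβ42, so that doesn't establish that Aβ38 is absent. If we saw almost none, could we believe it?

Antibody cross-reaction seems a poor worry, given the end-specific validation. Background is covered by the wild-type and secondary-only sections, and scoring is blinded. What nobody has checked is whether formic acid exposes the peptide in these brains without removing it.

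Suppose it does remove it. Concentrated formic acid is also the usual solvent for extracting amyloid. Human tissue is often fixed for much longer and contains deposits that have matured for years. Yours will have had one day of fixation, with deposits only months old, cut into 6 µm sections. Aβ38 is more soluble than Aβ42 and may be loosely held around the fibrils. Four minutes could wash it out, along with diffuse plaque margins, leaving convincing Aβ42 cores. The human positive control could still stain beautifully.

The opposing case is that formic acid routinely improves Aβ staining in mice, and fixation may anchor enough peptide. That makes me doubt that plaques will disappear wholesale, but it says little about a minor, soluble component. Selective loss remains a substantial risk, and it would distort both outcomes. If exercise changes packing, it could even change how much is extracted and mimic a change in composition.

Would gentler retrieval solve it? Only if the peptide is still in place and can be exposed some other way. If fixation never held it properly, every section from that block inherits the problem, so the fixative needs questioning too.

Reasoning takes me that far, and the remainder rests on limited experimental evidence from APP knock-in tissue. Paraformaldehyde followed by formic acid can leave NL-F plaques with good Aβ42 staining and no detectable Aβ38, although Aβ38 shows up when the tissue is fixed in Bouin's fluid. In NL-G-F mice, paraformaldehyde also makes plaques look diffuse, and switching to citrate heating leaves that haze while barely revealing Aβ42. Acid extraction may therefore be only part of the explanation, and the size of the effect is uncertain.

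So under your protocol I expect Aβ42-positive plaques with faint or missing Aβ38 and unreliable compactness, which could hide an exercise effect. I would fix the study brains in Bouin's for one day after PBS perfusion and keep the formic acid step. First get a few twelve-month NL-F animals and put one hemisphere in Bouin's and the other in paraformaldehyde, then stain and image them together. Commit the 120 mice once the Bouin's side gives clear plaque edges and an Aβ38 signal you can score.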